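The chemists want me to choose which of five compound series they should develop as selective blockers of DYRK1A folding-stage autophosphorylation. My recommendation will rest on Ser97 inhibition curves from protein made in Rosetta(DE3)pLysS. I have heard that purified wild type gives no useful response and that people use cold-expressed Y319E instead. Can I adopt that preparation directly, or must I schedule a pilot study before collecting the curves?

I can adopt it directly, because this is the kinase, site and host for which it is known to work. A solubility and ATP-response pilot would be needed for a different kinase. Wild type would give me no basis for choosing, since it gains essentially no Ser97 phosphate with ATP even when cold-expressed or dephosphorylated.

I will induce Y319E from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, purify it, and add compounds ahead of ATP. Each run gets its ordinary controls, so I can fit four-parameter logistic curves to (compound − no ATP)/(vehicle − no ATP).

Selectivity also requires tyrosine and peptide readouts. The blot and peptide formats differ, but that would be unlikely to explain a hundredfold gap. My potency figures will be provisional, as the mutant can be two- to threefold less sensitive than wild type in peptide assays.

I will start on Y319E now and recommend the series that blocks Ser97, spares the other two reactions, and still works when added before cell-free translation of wild type.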